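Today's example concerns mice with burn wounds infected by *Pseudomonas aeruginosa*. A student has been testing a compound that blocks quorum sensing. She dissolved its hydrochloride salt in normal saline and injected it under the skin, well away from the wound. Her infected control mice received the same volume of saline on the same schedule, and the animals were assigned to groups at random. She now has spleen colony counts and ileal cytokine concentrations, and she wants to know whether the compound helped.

A difference between treated and control animals shows only what a drug adds to the liquid that carries it. If that liquid already relieves the disease, less disease remains to treat, and a good drug can look weak.

When does that happen? Think of poorly soluble compounds given in 5% DMSO with 40% PEG400. At that strength, PEG400 stops *P. aeruginosa* growing in culture, and both solvents are anti-inflammatory. The mixture can lower organ counts and inflammation even from a distant injection site. The animal evidence is narrow, but a matched control cannot restore an effect that has been masked. In such cases we choose a vehicle for inactivity first and pilot it against saline in infected animals.

Now look at what our student injected. Her compound was dissolved in saline, with no cosolvent at all. Her vehicle is the very reference against which we would test any other, and both groups received equal fluid. She needs no reformulation and no extra group, so we analyze her data in the usual way.

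First, express each count as colony-forming units per gram of spleen and take the base-ten logarithm. Note the detection limit and any samples below it.

Second, plot every mouse, since the animal is the experimental unit. Average replicate plates or wells within each animal.

Third, subtract the control group's mean log count from the treated group's, and calculate a 95% confidence interval with Welch's method. A difference of minus one means a tenfold reduction. If many spleens yield no colonies, use a method that handles values below a detection limit.

Finally, compare the cytokines in the same way, allowing for multiple comparisons. She can attribute a clear reduction to her compound. If the interval is narrow and centered near zero, she can conclude that this regimen did little.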